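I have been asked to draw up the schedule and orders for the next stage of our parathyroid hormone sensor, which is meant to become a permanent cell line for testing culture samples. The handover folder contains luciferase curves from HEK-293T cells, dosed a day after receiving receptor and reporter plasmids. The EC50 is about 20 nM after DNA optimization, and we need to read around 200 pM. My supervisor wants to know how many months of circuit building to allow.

The usual move would be to divide 20 nM by 200 pM and schedule enough amplifier work to cover a hundredfold gap, but that treats a transient EC50 as a property of the design. Co-transfection can make a sensor look over a hundred times less sensitive than it is once integrated. Uneven copy number is the likely reason, and optimizing DNA only moves the average. I could be budgeting months for a circuit we don't need.

My first milestone is therefore a selected pool. I'll order receptor and reporter in separate Sleeping Beauty transposons with different markers, deliver them with transposase, and allow about ten days of selection, checking that untransfected cells die. Then I'll run pool, transient and receptor-free cells together, with vehicle and 1 pM to 10 µM hormone in triplicate for 24 hours, and refit EC50.

If responses around 200 pM are graded and clear the vehicle mean plus three standard deviations, we skip amplification. If they are marginal, we screen a few dozen clones first. The shift is too sparsely documented to predict, so amplifier work stays in as a contingency.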